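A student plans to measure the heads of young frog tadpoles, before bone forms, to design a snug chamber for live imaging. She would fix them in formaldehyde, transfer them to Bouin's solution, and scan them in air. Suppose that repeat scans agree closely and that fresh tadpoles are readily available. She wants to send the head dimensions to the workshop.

Why might the chamber be too tight?

This fixation can shrink unossified embryonic mouse heads by about a quarter linearly. Tadpoles might shrink too, which repeat scans would not reveal.

Would another fixative settle the matter?

It might help. In those mouse heads, 4% formaldehyde with 5% glutaraldehyde reduces shrinkage and distortion, but outcomes vary between labs.

What should she do?

She should photograph six to ten tadpoles submerged beside a scale, both fresh and after processing, and compare size and shape separately. If either changes appreciably, she should send the fresh dimensions.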